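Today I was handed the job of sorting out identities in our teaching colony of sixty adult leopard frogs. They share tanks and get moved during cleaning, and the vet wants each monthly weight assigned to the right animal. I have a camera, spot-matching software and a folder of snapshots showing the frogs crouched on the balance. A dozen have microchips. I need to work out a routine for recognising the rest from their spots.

My first thought was to dry them and retake the snapshots in softer light. But their skin ridges and muscles would still cast shadows, which the program could treat as spots, and crouching would still hide much of the leg pattern.

Covering them with water should remove most of the shadow and glare. They would then kick into different positions, so I also need a second person. She will hold each rinsed frog by the ankles, back upwards, and dip it briefly in a plain box of shallow, clean, dechlorinated water. She will ease its legs backwards without twisting them, pulling them straight or covering any spots. I will shoot the whole animal from directly above once the water is still, with direct light blocked and no flash.

Frail animals can go in unrestrained, and I will look through at least ten candidates for those.

I am borrowing this from agile frogs, and I cannot assume that it holds for our species or across years. I will rephotograph the chipped animals monthly and record how often their true match comes first.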